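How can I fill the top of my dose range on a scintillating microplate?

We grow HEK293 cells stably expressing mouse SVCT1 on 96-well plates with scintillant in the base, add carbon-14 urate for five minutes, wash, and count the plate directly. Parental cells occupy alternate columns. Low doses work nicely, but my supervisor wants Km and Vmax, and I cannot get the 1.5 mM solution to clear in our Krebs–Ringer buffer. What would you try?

Make the uptake buffer pH 10 with 20 mM CAPS, keeping total sodium the same. That will dissolve your top dose, and you can expect about the same SVCT1 activity as at pH 7.4.

People often assume otherwise because urate's second pKa is near 10. They halve the predicted signal for the dianion, then take off more for unhappy cells. Five-minute SVCT1 urate uptake does not follow that arithmetic, whichever counter you use. This does not prove that the dianion is carried, and it says nothing about long incubations or other transporters.

The evidence is fairly slim, so spend one plate checking. Give 10 µM urate at each pH, subtract the corresponding parental wells, and calculate the ratio with a confidence interval. Confirm that uptake is linear and the cells stay attached and intact. If the ratio is around one, run every dose at pH 10, convert counts to rates, and fit the Michaelis–Menten equation. Label the constants with that pH, because Km and Vmax could have shifted together. If uptake changes substantially, settle for clearance at neutral pH.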